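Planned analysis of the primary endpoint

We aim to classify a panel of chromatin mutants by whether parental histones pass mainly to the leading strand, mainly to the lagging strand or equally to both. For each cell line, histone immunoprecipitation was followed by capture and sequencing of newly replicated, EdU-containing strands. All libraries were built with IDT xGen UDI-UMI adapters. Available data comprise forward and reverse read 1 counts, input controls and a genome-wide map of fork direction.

The endpoint will be (R − F)/(R + F), calculated from unswapped reverse (R) and forward (F) signal. This negates the usual partition score because these adapters are reported to read the strand complementary to nascent DNA. Following generic adapter geometry would put every biased mutant in the opposite class. As that report includes no direct adapter comparison, classification will proceed only after identically processed H4K20me2 controls show their established directions, which are strongly leading for MCM2-2A and moderately lagging for POLE4 loss. Mirrored controls will require reversing the sign throughout.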